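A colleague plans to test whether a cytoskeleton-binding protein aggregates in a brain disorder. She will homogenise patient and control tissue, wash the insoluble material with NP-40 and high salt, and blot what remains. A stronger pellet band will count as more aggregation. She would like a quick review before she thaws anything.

The washes need changing, because such a mild pellet need not measure aggregation. For actin-binding TRIOBP-1, in at least one collection of human cortex, mild pellets give less signal in schizophrenia and depression than in controls, while harsher pellets are positive far more often in patients. Her protein may behave differently, but she should allow for that reversal. She should blot input and pellet from pilot tissue carrying a known aggregate, trying harsher washes such as two in 0.5% sarkosyl. I would approve the preparation that removes the cytoskeletal partner while keeping that aggregate.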